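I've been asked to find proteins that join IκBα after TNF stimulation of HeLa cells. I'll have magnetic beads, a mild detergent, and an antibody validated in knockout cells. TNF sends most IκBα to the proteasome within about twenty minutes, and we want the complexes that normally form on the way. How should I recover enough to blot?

Antibody specificity is the usual worry, but the knockout validation covers that. What concerns me is that a vanishing target invites me to hold it in place artificially, and living cells may rearrange around whatever I add. Probes for the endosomal lipid PI3P scatter a recycling compartment, even while cargo release looks normal.

My temptation would be MG-132 everywhere, with a strong bait band as reassurance. On limited evidence, that drug reduces UBIAD1 binding to HMG CoA reductase despite improving recovery of both reductase and Insig-1. IκBα may differ, but I could lose partners unknowingly.

So I'll rely on speed. I'll sample at 0, 2, 5, 10 and 20 minutes without inhibitor, blot for bait and partners, and scale up an early point that shows binding. If I add inhibitor arms, they'll run beside drug-free ones, compared per unit of precipitated bait, before I call anything negative.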